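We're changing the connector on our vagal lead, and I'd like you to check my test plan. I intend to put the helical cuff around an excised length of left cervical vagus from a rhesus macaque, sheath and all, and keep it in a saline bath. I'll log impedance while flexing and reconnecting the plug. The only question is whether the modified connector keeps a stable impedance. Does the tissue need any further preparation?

Your specimen is fine as it is. Extra dissection matters when you implant a cuff in a living rhesus macaque and want to attribute the response to the vagus. The left sympathetic trunk usually lies against that nerve and is sometimes merged with it, so a cuff can stimulate both, and there is slight evidence that this can push heart rate up. In that setting you would separate the nerves beforehand, opening the sheath only if they were merged.

Your nerve, however, will be in a bath, serving as an electrical load. You have no heartbeat or breathing to interpret, and the stability of a connector doesn't depend on which fibers sit inside the coils. Separating them would add nothing to the answer.

Seat the cuff, keep it submerged and still, and hold the saline and temperature constant so that changes in the bath aren't mistaken for connector faults. Take a baseline, then repeat the reading at the same settings as you flex and reconnect the plug. Leave the sheath on and go ahead with the bench test.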